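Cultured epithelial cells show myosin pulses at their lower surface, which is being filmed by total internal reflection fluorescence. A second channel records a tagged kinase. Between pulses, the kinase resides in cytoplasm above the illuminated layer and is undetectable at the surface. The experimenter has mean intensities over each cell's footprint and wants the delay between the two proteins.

A footprint's mean changes by (gains − losses)/area. When protein merely moves within the imaged surface, as myosin phosphatase does in fly follicle cells, those terms cancel, and a small region on the myosin patch must be compared with the whole cell.

This kinase has no resting surface pool to draw on. It arrives from above, so a patch covering fraction p and brightening by ΔI raises the mean by pΔI. Use the existing footprint means. Correct bleaching, normalize, and find the τ maximizing corr[myosin(t), kinase(t + τ)]. A negative value means the kinase leads.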